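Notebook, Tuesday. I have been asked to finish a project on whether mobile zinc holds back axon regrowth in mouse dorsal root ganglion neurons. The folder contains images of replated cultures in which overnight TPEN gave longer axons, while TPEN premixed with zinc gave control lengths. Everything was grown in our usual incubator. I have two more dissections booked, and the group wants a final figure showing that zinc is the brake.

A quick write-up would credit zinc with something copper might be doing. I would like to think cellular Cu(I) is bound too tightly for TPEN, but oxygen turns TPEN-bound Cu(I) into Cu(II), which it grips far harder, so the transfer keeps going. The premix doesn't help me. Zinc comes off slowly and competes with copper, so I would see rescue either way.

What I need is a chelator that enters neurons and takes Cu(I) selectively. That means PSP-2. The bathocuproine disulfonate on our shelf won't do, since it can't cross the membrane.

The first dissection goes to an overnight viability pilot. In fibroblasts, 10 µM PSP-2 for five hours should remove about half the copper, but I can't assume neurons will tolerate that overnight. I'll titrate it and its copper complex, and start TPEN below 1 µM.

The second goes to the comparison that matters: vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I), all on one plate. Leftover wells can take more doses or zinc-loaded TPEN, which tells me only that an empty binding site is needed. If I can pool enough cells, I'll send them for inductively coupled plasma mass spectrometry. The oxygen mechanism is known from buffer chemistry, so I want to see which metals actually fall here.

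I'm fixing my interpretation now. Longer axons with PSP-2 but not its loaded form would implicate copper. I could then no longer attribute the TPEN effect to zinc, though I wouldn't have excluded zinc either. An effect of TPEN alone, with copper demonstrably lowered by PSP-2, would favor zinc, but I'd need zinc imaging or a transporter knockdown because manganese and iron would still be possible. Growth with a loaded chelator would suggest something other than metal removal.

Until then, the figure legend says "TPEN-sensitive."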